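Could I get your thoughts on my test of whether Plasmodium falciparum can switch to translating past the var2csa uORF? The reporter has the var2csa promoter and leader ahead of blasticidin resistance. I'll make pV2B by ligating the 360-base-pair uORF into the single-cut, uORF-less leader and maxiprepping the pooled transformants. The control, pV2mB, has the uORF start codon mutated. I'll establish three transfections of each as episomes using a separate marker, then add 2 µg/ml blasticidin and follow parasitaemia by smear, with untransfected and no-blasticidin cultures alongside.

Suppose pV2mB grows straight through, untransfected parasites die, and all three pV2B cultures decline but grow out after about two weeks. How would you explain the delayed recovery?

The pooled transformants are what catch my eye. A single-cut vector can close without an insert, and the insert can go in backwards, so your pV2B maxiprep will almost certainly include plasmids with no functional uORF. Those should express blasticidin resistance freely, and the separate marker will maintain them just as well.

Would a small minority be enough? At roughly fivefold growth per 48-hour cycle, two weeks gives over ten thousandfold expansion, so even rare parasites carrying them could take over while the rest die. That would look exactly like your decline and recovery. All three transfections share the same DNA, so their agreement doesn't help, and none of your controls separates this from a translational switch.

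My leading explanation is therefore selection of uORF-less or reversed-insert plasmids that were there from the start. I'd remake pV2B from one sequence-verified colony and repeat. Then rescue and sequence plasmids from any survivors, and check copy number and reporter RNA, since rearrangement or amplification could also give resistance. Only with those excluded would I argue for switching.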